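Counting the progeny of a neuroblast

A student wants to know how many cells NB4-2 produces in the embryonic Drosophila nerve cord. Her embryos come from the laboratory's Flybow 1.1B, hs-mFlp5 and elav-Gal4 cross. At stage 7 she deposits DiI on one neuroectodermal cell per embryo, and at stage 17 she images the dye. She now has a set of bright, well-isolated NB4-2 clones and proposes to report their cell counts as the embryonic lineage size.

Her counts can be used as proposed. Clone size understates lineage size when labeling depends on heat-induced Flybow recombination, which appears to occur after delamination and often misses the first division's progeny. These clones, however, were marked with DiI in the neuroectoderm. The dye was present before the neuroblast formed and passes to all its descendants, including the first-born RP2. She should count the dye-labeled cell bodies through each stack and report the mean and range. No additional cohort or allowance for unlabeled first-born cells is needed.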